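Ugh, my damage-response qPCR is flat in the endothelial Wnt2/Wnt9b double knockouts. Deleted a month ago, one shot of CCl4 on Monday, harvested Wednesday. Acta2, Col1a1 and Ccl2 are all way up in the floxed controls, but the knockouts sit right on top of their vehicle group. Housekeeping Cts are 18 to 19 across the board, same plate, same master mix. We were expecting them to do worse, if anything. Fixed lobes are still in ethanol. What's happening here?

Most likely your knockouts were never injured. CCl4 needs activation by pericentral Cyp2e1, which depends on endothelial Wnt2 and Wnt9b. Blocking endothelial Wnt secretion by deleting Wls can prevent detectable injury from a single dose, even with a few Cyp2e1-positive layers left. I'd expect the same of your knockouts, though it needs confirming. Your controls and housekeeping Cts argue against a qPCR problem.

Run Cyp2e1, Glul and Axin2 on your existing vehicle cDNA from both genotypes. Meanwhile, embed those lobes for H&E and Cyp2e1 staining, and measure ALT if you saved serum. Judge injury by necrosis and ALT against each genotype's vehicle group. The possibilities, likeliest first, are:

1. The knockouts activated too little CCl4. You'd see reduced baseline Cyp2e1, perhaps as a narrow band, with little or no necrosis, and would need a different design.
2. They were misdosed or samples were swapped, which is plausible if genotypes were handled separately. A full-width Cyp2e1 zone without necrosis points here, so check records and deletion, then repeat with mixed cages.
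3. They were injured but failed to respond. Necrosis matching the controls would make this interesting, and I'd follow up with alpha-SMA and macrophage staining.

To study repair, give CCl4 first and start tamoxifen about 24 hours later in both genotypes, confirming equal injury by ALT on day 2. Deletion takes days, so this suits rezonation at days 7 to 14 better than early proliferation. For proliferation, use partial hepatectomy, or allyl alcohol if periportal injury is acceptable. Avoid acetaminophen and thioacetamide, since both also depend on Cyp2e1.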